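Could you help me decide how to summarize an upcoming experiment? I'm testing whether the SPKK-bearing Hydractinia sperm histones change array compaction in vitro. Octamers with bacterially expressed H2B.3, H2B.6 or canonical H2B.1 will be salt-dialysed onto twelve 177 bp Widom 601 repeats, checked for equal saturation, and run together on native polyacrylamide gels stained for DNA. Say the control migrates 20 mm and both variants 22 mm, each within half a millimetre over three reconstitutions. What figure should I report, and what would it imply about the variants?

Native mobility depends on charge as well as shape, so the two need comparing. The 2,124 bp template carries about 4,250 negative charges, and twelve octamers offset roughly 1,800. If each variant adds roughly ten basic residues, its 24 copies would cut the remaining charge by about 10% and add only a few percent to a mass near 2.7 MDa. Both changes should slow the array, so neither explains faster migration. Unequal loading could shift the bands, but saturation is being checked.

The regular 601 template might impose a fold that hides variant effects. That would matter chiefly if the bands comigrated. Here the 2 mm gap exceeds the combined 1 mm spread, so the template limits only how far the result generalizes.

The figure to report is mobility relative to H2B.1 on the same gel: 22/20 = 1.10, or about 10% faster for each variant, with the spread of the three paired ratios. The stated extremes allow roughly 1.05 to 1.15. This supports H2B.3 and H2B.6 forming more compact arrays under these gel conditions, with no resolved difference between them. It should not be called 10% more compaction, because mobility is not proportional to array dimensions.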